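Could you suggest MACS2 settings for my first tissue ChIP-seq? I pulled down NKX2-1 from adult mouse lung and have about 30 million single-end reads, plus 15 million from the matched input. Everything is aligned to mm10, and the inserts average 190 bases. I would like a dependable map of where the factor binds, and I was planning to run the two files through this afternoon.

Plan on two runs, because your input could add noise as well as remove it. It replaces the ChIP's surrounding 10 kb as the source of local background, and wherever it runs too low, weak bumps can become peaks.

Use `-g mm --nomodel --extsize 190 -q 0.05` for both, including `-c input.bam` in only one. The fixed length stops a bad automatic estimate from distorting the counts. Filter out blacklisted regions and intersect the lists. Be wary if the input gives several times more calls, and repeat at `-q 0.01` to see how many are marginal.

Next, examine shared peaks and each run's unique peaks separately. Look for summits clearly above neighboring ChIP coverage and more NKX2-1 motifs than in matched random regions. Keep the input if it mostly adds such peaks or removes artifacts. If it mostly adds flat, motif-poor calls, choose the no-control list and remove sites with obvious input pileups.

Finally, check targets such as Sftpc and report all counts. Evidence for this effect is limited, so test each dataset before setting its input aside.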